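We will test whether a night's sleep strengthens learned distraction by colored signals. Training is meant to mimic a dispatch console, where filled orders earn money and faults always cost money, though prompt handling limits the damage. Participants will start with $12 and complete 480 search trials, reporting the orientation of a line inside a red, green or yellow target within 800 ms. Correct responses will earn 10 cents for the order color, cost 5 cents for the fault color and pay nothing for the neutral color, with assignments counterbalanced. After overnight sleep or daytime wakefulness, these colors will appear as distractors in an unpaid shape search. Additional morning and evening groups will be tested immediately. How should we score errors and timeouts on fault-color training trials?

A correct fault response loses 5 cents. If errors and timeouts simply paid nothing, as they often do in reward training, participants would do best by letting every fault expire. The color could then become a cue to withhold responding, and would stop predicting loss. Charging 5 cents regardless would remove that advantage but leave no reason to respond. For prompt handling to limit damage, failure must cost more than success.

The amount can follow from the order color. Assuming missed orders pay nothing, responding correctly there is worth 10 cents. Charging 15 cents for a failed fault makes a correct response worth 10 cents too, so both colors deserve equal effort. A 10 cent charge would provide only half that incentive. Errors and timeouts should cost the same, because a cheaper timeout would encourage waiting whenever the line is hard to see.

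The endowment might not cover this, so I need the arithmetic. With 160 trials per color and 80% accuracy, orders earn $12.80, handled faults cost $6.40 and failed faults cost $4.80, leaving $13.60. Even 50% accuracy leaves $4, so bankruptcy should be rare.

Equal penalties could encourage guesses near the deadline, but identifying the line pays much better than guessing. Counterbalancing handles differences in color salience, and the immediate groups address time of day. The fault color will signal both a loss and a chance to reduce it, so later distraction cannot be attributed purely to punishment. That mixture is what the console is meant to represent, however, and is no reason to change it.

I would deduct 15 cents in total for every fault error or timeout, against 5 cents for a correct response, and leave failures on other colors at zero. A brief practice with feedback should confirm that participants understand that responding reduces their losses. I am very sure that failure must cost more, and reasonably sure that 15 cents is the right amount.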